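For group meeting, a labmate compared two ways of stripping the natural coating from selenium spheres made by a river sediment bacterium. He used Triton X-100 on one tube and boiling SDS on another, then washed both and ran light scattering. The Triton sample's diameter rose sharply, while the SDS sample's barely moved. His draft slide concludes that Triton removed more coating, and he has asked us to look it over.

The slide's conclusion does not follow, because diameter does not measure cap loss. Triton generally removes less of this lipid-rich layer than boiling SDS while sometimes aggregating particles more. Which molecules leave may matter more than the amount, and retained SDS might stabilize particles, but neither explanation is proven. Above all, he needs separate measurements of composition and aggregation.

1. Split three independent, identically purified batches. Leave one portion untreated, give one 2% Triton at 27°C for 20 minutes, and give three 10% SDS with 0, 10 or 30 minutes at 100°C. Wash all twice with water and measure in triplicate.
2. Pellet and resuspend the particles. Assay supernatants separately so that released material is not counted as cap.
3. Measure carbohydrate directly on particles with phenol-sulfuric acid at 490 nm. Selenium interferes, so add chemically made selenium nanoparticles to the sugar standards to match each sample's background.
4. Spot particles on filter paper, rinse with methanol, stain with Coomassie and destain. Read the eluted dye at 595 nm against albumin to obtain protein.
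5. Extract lipid with 2:1 chloroform:methanol and run the sulfo-phospho-vanillin assay at 540 nm against oleic acid. This misses saturated fatty acids.
6. Express each component per milligram of dry particles and calculate removal as 1 − treated/untreated.
7. Measure diameter, polydispersity and zeta potential in water.
8. View several electron microscopy fields, since clusters coexist with single particles and high polydispersity undermines light scattering.

He should not conclude that SDS always preserves size or leaves particles bare. Even one strain can show either no significant change or stepwise growth as cap is lost, and the cause is unknown. The evidence for the detergent ranking is narrow and other laboratories' results are mixed, so this repeat should determine what his slide claims.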